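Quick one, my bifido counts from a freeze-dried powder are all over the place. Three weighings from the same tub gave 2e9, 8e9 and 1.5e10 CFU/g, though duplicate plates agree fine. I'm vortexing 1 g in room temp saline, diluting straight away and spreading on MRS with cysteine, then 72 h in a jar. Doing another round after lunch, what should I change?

Your duplicates agree, so I'd change the rehydration first. Briefly vortexed powder stays clumped, and abrupt rehydration can kill dried cells.

1. Let the closed tub reach room temperature, mix well and weigh 10 g if you can spare it, since blends can be uneven.
2. Add 90 mL of buffered peptone water with 0.05% cysteine at 37 °C.
3. Homogenise for two minutes, rest for a timed 30 minutes, then homogenise again.
4. Dilute in the same diluent, plate on pre-reduced agar and get plates into the jar within 15 minutes, with an anaerobic indicator.

Run three weighings, with two dilution series from one. Agreement within about twofold is reasonable. If the paired series disagree, suspect clumps or pipetting. If only the weighings differ, suspect uneven powder and average more samples.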